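It is easy to announce mitochondrial fusion as soon as a shape index shows a departure from roundness. But mitochondria that start as dots also become less round when they fragment, probably because they bud or constrict. A short tubule and a budding sphere can earn the same score.

An equally quick reading of gel images can suggest that one recipe makes finer pores. The software measures the distance to the nearest gel boundary, and a droplet stranded inside a pore supplies a boundary just as a wall does. Each measurement registers geometry faithfully while misidentifying what made it.

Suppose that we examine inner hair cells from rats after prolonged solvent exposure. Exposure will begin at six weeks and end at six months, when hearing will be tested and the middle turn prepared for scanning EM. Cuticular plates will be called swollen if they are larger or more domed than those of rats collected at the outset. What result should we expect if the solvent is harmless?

Here too, geometry is being asked to identify a process. Swelling is the intended target, as tubules and walls were, and any normal change in the plate would slip in like the buds and droplets. We therefore cannot assume a score near zero, and a harmless solvent might appear toxic.

There is a specific ground for suspicion. In wild-type FVB/NJ mice, inner hair cell plates can expand and gain a small knob by about four months, although hearing stays good. The cause is unknown, the evidence comes from one colony, and rats may behave differently.

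To find out, keep unexposed rats of the same strain to six months and image the same region at the same angle. If the young standard flags many of their cells, reset it, treating area and knobs separately. Then compare radial sections by transmission EM. The mouse findings suggest that a benign bulge should contain uniform, dense matrix, while gaps or displacement absent from the controls would point to injury.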